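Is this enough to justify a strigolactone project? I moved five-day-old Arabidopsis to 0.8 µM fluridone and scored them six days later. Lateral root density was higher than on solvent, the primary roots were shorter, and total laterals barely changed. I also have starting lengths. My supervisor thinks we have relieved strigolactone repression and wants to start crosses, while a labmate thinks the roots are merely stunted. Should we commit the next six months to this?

Hold the crosses and rescore each root as two pieces, divided where its tip was at transfer. Fluridone tends to add laterals to the older piece and sharply reduce them on the younger one. Flat totals therefore do not establish your labmate's explanation, and higher density does not establish your supervisor's.

Begin with your existing plates, measuring each starting length from the root–shoot junction to estimate the dividing point. Then repeat with tips marked and daily pictures. Around day three or four, compare emerged counts and lengths piece by piece with solvent controls. This is the decisive step, because stunting cannot arithmetically raise a count on the older piece. Restricting yourself to new growth would overlook that gain.

If you quote overall density, divide emerged laterals by the length from the junction to the youngest one. Stage primordia before claiming additional initiation, since faster emergence also raises counts.

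Next, test the premise of the project. Supply GR24 with fluridone, and expose available strigolactone mutants to the inhibitor. Do the equivalent for abscisic acid, which also derives from carotenoids. The likely outcome is that the mutants behave like wild type and neither supplement restores elongation, leaving little support for your crosses.

Auxin is the stronger candidate for the gain. Harvest roots apart from shoots 8 to 24 hours after transfer to measure it. By your six-day endpoint, early excess has given way to carotenoid deficiency and weak tip auxin signalling. Check these timings under your conditions. Auxin mutants are useful too, but evidence for their resistance mostly concerns elongation.

Finally, confirm that another phytoene desaturase inhibitor reproduces the pattern, or that a resistant enzyme suppresses it. Try about 20 µM retinal, which can reverse both branching changes, and measure its short-lived elongation rescue by day two. Whether fluridone depletes retinal, and whether retinal controls auxin breakdown, are still open questions.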